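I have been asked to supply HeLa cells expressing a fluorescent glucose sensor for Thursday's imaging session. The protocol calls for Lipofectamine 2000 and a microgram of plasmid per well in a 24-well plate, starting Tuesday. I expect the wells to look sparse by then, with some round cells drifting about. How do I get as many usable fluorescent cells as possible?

I should add Q-VD-OPh to 100 µM, 20 minutes before the complexes. That means 1 µL of 50 mM DMSO stock in each 500 µL well. Following the protocol unchanged could cost me over half the cells, largely through caspase-dependent apoptosis, and looking only at the attached ones would disguise the damage. This caspase inhibitor prevents most of that apoptosis and can roughly triple the fluorescent fraction under the microscope. We aren't studying a caspase-dependent process, so I will keep it in for the full 48 hours, including in any fresh medium.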